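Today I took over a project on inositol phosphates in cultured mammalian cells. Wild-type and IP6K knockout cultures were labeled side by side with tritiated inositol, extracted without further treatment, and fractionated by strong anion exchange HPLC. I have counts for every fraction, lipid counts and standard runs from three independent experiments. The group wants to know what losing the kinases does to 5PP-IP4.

First I must establish that the loss is complete, since deleting IP6K1 or IP6K2 alone leaves IP7. Both must be gone, with IP6K3, IP7 and IP8 undetectable.

My most important choice is where to draw the peak boundaries. Summing the small peaks after the main IP5 would be easy, but the earlier one, I(2,3,4,5,6)P5 or I(1,2,4,5,6)P5, can grow in the knockout and offset the loss of 5PP-IP4. I will use the standards to give each its own window.

Next I will divide each peak by its lipid counts and take the knockout-to-wild-type ratio, R, within each experiment. At the 5PP-IP4 position, 1 − R estimates the IP6K-dependent share.

Rapid turnover is no reason to write this peak off, because most of it can depend on IP6Ks even in resting cells. Nor should I expect zero, since something else appears to co-elute. I will call that remnant unidentified and note that any rise in it makes my estimate too small. The evidence comes from one line and one separation, so our decrease may be smaller.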